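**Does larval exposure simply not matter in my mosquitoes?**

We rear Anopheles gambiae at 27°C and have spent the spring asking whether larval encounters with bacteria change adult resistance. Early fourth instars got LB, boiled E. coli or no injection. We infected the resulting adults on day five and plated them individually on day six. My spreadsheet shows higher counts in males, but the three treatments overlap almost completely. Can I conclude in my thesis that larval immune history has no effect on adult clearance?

**Best answer:** Overlapping counts like these can arise when a larva disposes of dead bacteria, leaving little to stimulate the adult that develops from it. Living bacteria and indigestible particles can remain through pupation, and either can more than halve adult loads. That explanation is still unproven, but your conclusion currently covers only boiled cells.

Repeat the experiment with live, tetracycline-sensitive laboratory E. coli as the main treatment. Put 69 nL into the mesothorax, starting near OD600 5 and adjusting by plate counts to about 34,000 viable cells. Keep your existing groups, and test persistence by adding 1 µm carboxylate-modified beads (0.2% solids in PBS).

Use a tetracycline-resistant challenge strain and tetracycline plates so that leftovers cannot inflate the counts. Collect at least ten adults per sex and treatment in each of three independent trials, and fit treatment, sex and their interaction.

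Finally, reserve unchallenged adults for antibiotic-free plating and hemocyte counts. If they still carry bacteria or extra hemocytes, call any protection transstadial immune activation, since priming implies a return to rest.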